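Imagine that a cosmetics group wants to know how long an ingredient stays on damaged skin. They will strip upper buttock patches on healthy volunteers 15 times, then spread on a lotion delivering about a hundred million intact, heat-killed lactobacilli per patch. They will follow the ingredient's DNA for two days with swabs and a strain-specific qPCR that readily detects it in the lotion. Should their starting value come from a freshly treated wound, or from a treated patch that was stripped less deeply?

Some of you will be wary of any baseline taken after 15 strips, so let's recall when that worry applies. If you want the resident deep community of healthy upper buttock skin, stripping that far can leave no bacterial DNA detectable by swab and qPCR. The tape has carried off the layers that supply most of it. Not every lab finds the same thing, and for that kind of study you would check several depths against blanks before choosing a baseline.

Now look at the order of events in our example. The lotion goes on after the last piece of tape comes off. The DNA being measured is abundant, and it is sitting on top of the wound. Stripping cannot have removed it. So the ordinary choice, the freshly treated wound, is right. A shallower patch would only give you a starting surface different from the one you intend to follow.

Here is how you run it. Mark one 2 cm² patch for each sampling time, say zero, six, 24 and 48 hours, and one more that will receive no lotion. Strip them all 15 times. Apply the same measured dose to every treatment patch and allow the same drying time.

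At each time, rub the assigned patch firmly about 50 times with a buffer-soaked swab. Never go back to a used patch, because your swab removes the very material you are tracking. Extract all the samples alike, and run the qPCR with a standard curve, your usual blanks and the swab from the untreated patch.

Finally, divide each later copy number by that volunteer's starting copy number. That gives you the fraction of recoverable ingredient DNA remaining. For the denominator, use the freshly treated 15-strip wound.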